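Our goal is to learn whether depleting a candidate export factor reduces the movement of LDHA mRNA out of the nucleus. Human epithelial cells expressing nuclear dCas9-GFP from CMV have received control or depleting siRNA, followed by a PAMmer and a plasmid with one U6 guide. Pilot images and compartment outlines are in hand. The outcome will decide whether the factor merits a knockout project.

The customary analysis compares cytoplasmic-to-nuclear fluorescence between treatments straight away, assuming that dCas9 tracks the RNA. With one cassette and CMV expression, most protein may lack guide and remain nuclear in both groups, concealing a real export defect.

We will therefore establish a responsive reporter first. Marker-bearing plasmids will hold one, three or six verified units, each comprising a U6 promoter, spacer, scaffold and terminator. Where possible, dCas9 will be placed under Tet-On control and induced just enough to show nuclei without lighting guide-free cytoplasm.

One day after plasmid and PAMmer delivery, we will calculate (mean cytoplasm − background)/(mean nucleus − background) for about 100 marked cells per group. Because the best copy number is unsettled, we will choose the array that best clears nucleoli and separates from its copy-matched non-targeting control in undepleted cells. It must also agree with smFISH and leave LDHA RNA and protein levels intact.

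Only then will we compare siRNA treatments across independent transfections, holding array and induction constant. A null result from the pilot will not eliminate the candidate.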